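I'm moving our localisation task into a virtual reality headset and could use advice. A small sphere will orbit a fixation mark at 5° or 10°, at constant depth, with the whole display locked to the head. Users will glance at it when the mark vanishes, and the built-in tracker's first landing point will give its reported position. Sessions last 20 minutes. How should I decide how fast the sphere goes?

Head turns would normally change the geometry, but your head-locked display takes care of that. Think instead about using an aimed movement as a report. The range over which people can follow something is no assurance of the range over which they can aim at it, and beyond the latter you are partly measuring the response itself.

With desktop displays, attention follows an orbiting target up to about 2 rev/s, while saccades drop inside the orbit at much lower rates. The mechanism is unknown and I can't promise the same numbers in a headset, but I'd suspect inward errors there too. At a shared rate they would probably be worse on your outer orbit, and you might blame the lenses or peripheral vision.

Decide what gain, or fraction of the radius covered, you can live with. The shortfall appears to follow linear speed, and a gain of 0.85 corresponds to about 20°/s. Dividing by the circumference gives provisional ceilings of 0.64 rev/s at 5° and 0.32 at 10°. Then test stationary spheres and 10, 20 and 30°/s on both orbits, blanking at saccade onset if the tracker is quick enough, and discarding nothing for being short. The stationary trials give your baseline, and the others should show where to put the headset's own ceiling.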